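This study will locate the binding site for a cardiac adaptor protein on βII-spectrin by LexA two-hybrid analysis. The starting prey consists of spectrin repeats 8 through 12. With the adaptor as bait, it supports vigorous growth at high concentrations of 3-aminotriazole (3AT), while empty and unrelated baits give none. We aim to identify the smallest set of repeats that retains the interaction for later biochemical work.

Cutting only between domains can mislead when a retained domain carries an element that suppresses binding, as the first CH2 helix can near the β-spectrin N-terminus. Our starting prey contains no CH domain and already interacts strongly. We will therefore use ordinary domain boundaries, which give the best chance of preserving folding.

1. We will assign repeat boundaries from an alignment and available structures, keeping each three-helix bundle complete.

2. We will clone the five single repeats and the four adjacent pairs into the original prey vector. The pairs will retain their connecting sequence, so that a site spanning a junction is represented. All inserts will be sequenced.

3. Each prey will be combined with the adaptor, empty bait and an unrelated bait. The starting fragment will serve as the positive control on every plate, and empty prey will define background.

4. Equal cell numbers from three independent transformants will be spotted on histidine-free medium containing 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3AT. A plate containing histidine will confirm viability. We will score all plates after the same incubation time.

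5. We will record the highest concentration permitting growth above the controls. These values will rank the fragments and will not be reported as affinities.

6. Weak and negative preys will be checked by immunoblotting. Any that are not expressed will be classed as uninformative.

7. The shared region will run from the largest start to the smallest end among specific positives. We will test that region alone before calling it sufficient. If no single repeat or pair works, we will try blocks of three and then four repeats.

The shortest fragment that behaves like the parent will go forward to an independent binding assay. Its relevance in heart cells will be examined separately.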